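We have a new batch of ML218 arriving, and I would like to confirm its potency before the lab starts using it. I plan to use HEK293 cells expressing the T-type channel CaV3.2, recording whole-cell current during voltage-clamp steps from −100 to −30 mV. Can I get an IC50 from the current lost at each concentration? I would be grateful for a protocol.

Go ahead with the ordinary before-and-after comparison. It measures what you want in this experiment.

Such comparisons become misleading when a freely generated spike drives calcium entry and the drug reshapes that spike. In proximal apical dendrites of mouse layer-5 neurons, for instance, ML218 combined with NNC 55-0396 reduces spike height as well as calcium. Blocker effects on spikes vary among labs and settings, so people imaging dendrites need to check their own. Your channels, however, are opened by a step that the amplifier holds the same at every dose. There is no spike for the drug to alter.

1. Establish the whole-cell recording, compensate series resistance, and choose cells whose currents are small enough to clamp well.
2. Deliver your step at a fixed interval, such as every 10 seconds, until the peak current is steady. Keep the holding potential and interval the same throughout, because apparent potency can depend on them.
3. Record a baseline in vehicle, subtracting leak and capacitive currents.
4. Apply increasing concentrations that span the expected IC50, with the same amount of solvent in each. Let the response level off at each dose, then average several sweeps.
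5. Run vehicle-only cells for the same duration to assess rundown, and attempt a washout in the treated cells.
6. Calculate fractional inhibition as 1 − (peak current in drug / baseline peak current).
7. Fit inhibition = 1 / [1 + (IC50 / C)^h], where C is concentration and h is the Hill coefficient. Let the maximum vary if block levels off below completion.
8. Repeat across cells from several recording days, and summarize the fitted values with a confidence interval.

Treat the lost current as block of CaV3.2, and log the resulting IC50, together with your voltage protocol, as the potency of the new batch.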